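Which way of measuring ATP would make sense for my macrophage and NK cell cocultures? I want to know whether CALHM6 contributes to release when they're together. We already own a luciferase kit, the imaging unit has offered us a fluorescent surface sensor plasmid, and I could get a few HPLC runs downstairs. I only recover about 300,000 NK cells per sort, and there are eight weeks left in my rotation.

I'd use the luciferase kit. It's sensitive enough for your cell numbers and leaves time for three or four independent sorts. To implicate CALHM6, you'll need knockout or knockdown macrophages, since the available blockers aren't selective, so arrange those now.

Let ATP accumulate during stimulation in normal calcium. CALHM6-dependent release appears slow, and the brief calcium removal used for CALHM1 can miss it, probably because CALHM6 stays inside the cell until recruited to the surface.

Spend the first two weeks optimising on macrophages alone, then try this:

- Seed 25,000 resting macrophages per well in a half-area 96-well plate.
- Change gently into 50 µL of ordinary culture medium. Rest for 30 to 60 minutes, because pipetting itself releases ATP.
- Add 50 µg/mL poly(I:C) and 100 ng/mL LPS, with 1 mM ARL 67156 to slow ATP breakdown, then gently add 20,000 NK cells. Leave for three hours at 37°C without changing the medium, then assay cell-free supernatant in a white plate.
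- Run control cocultures, CALHM6-deficient cocultures and NK cells alone in quadruplicate, which uses 240,000 NK cells. Give both macrophage types a mock addition in separate wells, with and without stimuli, keeping ARL throughout. Confirm Calhm6 induction by qPCR.
- Make nanomolar standards in the same medium and check recovery of spiked ATP, especially with serum. Check LDH afterwards, since NK killing also releases ATP.

Check whether your kit lyses cells, as many viability kits do, so stray cells would swamp the signal. The best timing for cocultures is uncertain, so pilot 20, 60 and 180 minutes. You're looking for ATP above the sum of the separate cultures, with that excess shrinking without CALHM6.

The surface sensor is better for asking whether release happens at the contact site, and it's your fallback if the bulk signal is flat, since local ATP can be degraded before it spreads. Primary macrophages transfect poorly, so try it in a line such as RAW 264.7 and decide by week four whether to switch.

I'd skip HPLC unless you need to follow breakdown to AMP and adenosine, as standard UV detection will struggle with so few cells.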